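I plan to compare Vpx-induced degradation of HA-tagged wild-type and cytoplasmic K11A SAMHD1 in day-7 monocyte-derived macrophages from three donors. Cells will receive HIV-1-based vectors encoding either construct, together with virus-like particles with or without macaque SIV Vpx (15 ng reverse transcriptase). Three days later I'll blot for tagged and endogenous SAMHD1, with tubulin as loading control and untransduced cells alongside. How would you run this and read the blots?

Your HA band reports how much protein was made minus how much was destroyed, and here Vpx changes both. Endogenous SAMHD1 blocks reverse transcription of HIV-1 vectors in macrophages. Vpx removes that block, often raising transduction roughly tenfold or more, so your Vpx-free cells will express little of either construct.

If neither tagged protein were degraded at all, both bands would be much stronger with Vpx. Even 90% degradation could be cancelled by tenfold better delivery, making a susceptible protein look resistant. Tubulin cannot correct this, and loss of endogenous SAMHD1 shows only that Vpx worked. A weaker wild-type than K11A band with Vpx would be suggestive, but you would lack a usable baseline for either.

I would establish expression first, without Vpx, using a higher vector dose with deoxynucleosides, or mRNA transfection. Once HA is readily detectable, give matched wells particles with or without Vpx, adding nevirapine to both if you used vectors, to stop stalled genomes from completing reverse transcription. Harvest at about 0, 6, 12 and 24 hours.

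Within each donor, compare HA/tubulin with the time-matched Vpx-free well. Confirm Vpx activity in untransduced cells, since HA-tagged and endogenous SAMHD1 nearly comigrate. Wild-type loss with K11A persistence would then support resistance of the cytoplasmic form.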